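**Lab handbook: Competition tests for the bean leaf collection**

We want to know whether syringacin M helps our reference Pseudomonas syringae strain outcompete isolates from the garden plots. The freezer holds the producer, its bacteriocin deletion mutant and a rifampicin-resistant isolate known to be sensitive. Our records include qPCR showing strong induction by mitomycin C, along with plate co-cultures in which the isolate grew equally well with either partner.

Recording "no competitive benefit" now could be a false negative, because induced protein probably remains trapped in the producers. Steps 3 and 4 matter most.

1. Mix washed cultures (OD600 0.01) 1:1, pairing the isolate with producer and mutant separately. The mutant accounts for deaths from drying alone.
2. Spot 5 µL on 6 mm paper discs on King's B topped with 0.5% agar containing 1 mM CaCl₂, which aids activity. Allow 16 hours at 28°C to establish the mixture.
3. Dry the discs off the agar for 4 hours at room temperature, sealed above saturated MgCl₂. This releases the bacteriocin. Leave controls of both mixtures undried.
4. Return them unrinsed to fresh overlay plates at 28°C until hour 48, since suppression requires regrowth.
5. Count selectively and report log10(isolate CFU with mutant / isolate CFU with producer). Positive values mean suppression.
6. Use spare discs to confirm a roughly hundredfold producer loss on drying and equal recovery of producer and mutant. Validate each new pairing, because the evidence covers only one.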